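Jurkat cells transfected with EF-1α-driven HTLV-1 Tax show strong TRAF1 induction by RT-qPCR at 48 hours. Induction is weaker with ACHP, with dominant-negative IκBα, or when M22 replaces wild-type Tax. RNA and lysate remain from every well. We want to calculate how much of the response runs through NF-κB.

A quick percent-inhibition figure would count missing Tax as blocked signaling. Let uninhibited fold change be f(T), where T is Tax protein. Because NF-κB stabilizes Tax in T cells, all three interventions can lower T to T′, despite EF-1α and steady mRNA. Depletion alone therefore predicts f(T′), giving:

Fraction retained = (observed fold change − 1)/(f(T′) − 1).

Obtain f by titrating wild-type plasmid at constant total DNA and quantifying Tax. Values well below one support downstream NF-κB involvement, provided f(T′) clearly exceeds one. Laboratories disagree about this depletion, so measure T′ in your lysates.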